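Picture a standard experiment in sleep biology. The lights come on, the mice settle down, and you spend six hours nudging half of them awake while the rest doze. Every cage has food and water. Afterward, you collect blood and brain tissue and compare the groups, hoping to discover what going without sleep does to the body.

You may also have changed energy balance. Those wakeful mice can end up roughly 5% lighter, and their eating may hold steady or more than double. Laboratories disagree, so begin by measuring your own animals' intake and weight against baselines taken at the same hour.

Did weight fall? Then pair-feeding is insufficient, because identical meals can leave unequal deficits. Add a fasted group that may sleep, or supplement the wakeful mice. Whatever fasting reproduces could be metabolic.

Did intake rise? Match it, or take food from both groups. Even then, weigh them, because eating more doesn't prove they ate enough.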